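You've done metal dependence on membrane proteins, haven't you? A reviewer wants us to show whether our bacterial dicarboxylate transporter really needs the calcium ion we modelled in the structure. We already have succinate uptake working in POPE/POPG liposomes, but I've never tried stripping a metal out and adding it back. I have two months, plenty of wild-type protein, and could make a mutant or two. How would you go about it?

I have no bench experience of my own, but the standard approach fits comfortably into two months: strip the calcium, show that adding it back restores uptake, and test whether a site mutant loses that response. Order the mutants now, choosing two side chains that coordinate calcium but not succinate or any coupling ion. Asp to Asn or Glu to Gln are good first choices.

1. In the first two weeks, compare your usual assay with 1 mM EGTA and with 100 µM calcium, each present on both sides of the membrane. Keep about 1.5 mM free magnesium in both. Anionic liposomes can lose transport without divalent cations, especially at low salt, so restoring calcium can mimic a protein requirement. Readjust the pH, since calcium binding releases protons from EGTA, and keep sodium constant.
2. Strip the protein in detergent with 5 mM EDTA for an hour at 4 °C, then gel filter into Chelex-treated buffer. Use plasticware, and check removal by ICP-MS against a buffer blank, because a buried ion may need overnight treatment.
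3. Reconstitute in 1 mM EGTA with the same free magnesium, keeping it in wash buffers too. Split the batch, and add back about 0.1 to 100 µM free calcium, calculated with MaxChelator. Use HEDTA or NTA for the micromolar points, allowing for the magnesium they bind. Freeze, thaw and extrude each portion so that calcium reaches both faces.
4. Measure initial rates near the succinate Km in three independent reconstitutions, including magnesium-free and protein-free controls. Avoid millimolar calcium, which can aggregate POPG vesicles and bind succinate.
5. Repeat with the mutants around weeks five and six, checking their gel filtration profiles and incorporation.

Reversible loss of activity with magnesium present, together with a mutant that needs more calcium or ignores it, makes a strong case. A dead mutant alone proves little. If add-back fails, restore calcium before reconstitution and compare melting temperatures, as the ion may be structural.

If verifiably stripped protein transports normally, report that calcium is not required. A fully active site mutant argues against magnesium standing in for it. Also recheck the assignment, since calcium usually has six to eight oxygen ligands at about 2.4 Å, and sodium can look very similar.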